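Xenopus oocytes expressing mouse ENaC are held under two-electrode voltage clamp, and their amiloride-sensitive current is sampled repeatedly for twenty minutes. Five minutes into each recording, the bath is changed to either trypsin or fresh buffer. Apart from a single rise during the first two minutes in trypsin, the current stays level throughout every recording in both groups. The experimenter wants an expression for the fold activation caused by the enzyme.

Start with what contributes to a reading. Subtracting the current in amiloride from the unblocked current removes the amiloride-insensitive background and leaves ΔI. At a time t after the bath change, we can write

ΔI(t) = B × [1 + a(t) + d(t)],

where B is the baseline, a(t) is the fractional gain due to trypsin, and d(t) is the fractional change that would have occurred anyway. Dividing by baseline removes differences in expression between cells:

R(t) = 1 + a(t) + d(t).

A simple plateau ratio therefore requires that a(t) settle at a constant value and that d(t) be negligible.

Both conditions can fail in microdissected mouse tubules. There, the trypsin response tends to peak within 3–5 minutes and decay, while late connecting tubule and collecting duct currents rise spontaneously. One then has to fix t early and subtract the mean R of mock-treated cells, which estimates 1 + d(t), to isolate a(t).

In these oocytes, however, the traces are level except for one step in trypsin. The buffer recordings show that d(t) is effectively zero, and the sustained step shows that a(t) reaches a constant, A. The expression reduces to

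R = ΔI(plateau)/ΔI(baseline) = 1 + A.

The ordinary before-and-after ratio is thus the right measure, and it is obtained as follows.

1. Calculate ΔI for each amiloride application.
2. Average each oocyte's values before the bath change to get its baseline.
3. Average its values after the rise has finished to get its plateau.
4. Divide plateau by baseline for each oocyte.
5. Summarize these ratios with a confidence interval, and give the absolute currents alongside them.

Any stretch of the plateau gives the same answer within noise, and no drift term needs subtracting. The ratio describes the gain in current, rather than the proportion of channels cleaved.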